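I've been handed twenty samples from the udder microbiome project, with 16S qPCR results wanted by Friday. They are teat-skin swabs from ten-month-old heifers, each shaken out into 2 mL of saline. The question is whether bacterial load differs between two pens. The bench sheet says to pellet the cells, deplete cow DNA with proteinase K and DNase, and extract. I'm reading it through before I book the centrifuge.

Is spinning first a problem here? It would be with raw milk, where casein packs into a clot with the bacteria. There I would add EDTA beforehand, since treating the pellet afterward can lose two-thirds or more of the signal in this kind of workflow. But these are skin swabs in saline from animals too young to be lactating. With no milk in the tubes, there is no casein to clot and no reason for the extra step. I'll pellet them directly and follow the sheet, with the usual blanks.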